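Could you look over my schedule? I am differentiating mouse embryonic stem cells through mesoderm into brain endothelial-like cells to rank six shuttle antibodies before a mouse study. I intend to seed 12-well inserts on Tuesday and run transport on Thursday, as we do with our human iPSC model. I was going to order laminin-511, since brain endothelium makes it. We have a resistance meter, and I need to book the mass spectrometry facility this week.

Move transport to the Tuesday or Wednesday of the following week, and book the facility for afterwards. These mouse cells take about seven days to tighten. On your Thursday, leakage would probably inflate permeability and blur the ranking. Change the coating too, because collagen IV/fibronectin should give about twice the resistance of laminin-511.

1. Coat PET inserts (1 µm pores) with 80 µg/mL collagen IV and 20 µg/mL fibronectin.

2. Strain the cells and seed 1 × 10⁶ per cm² on day 0, in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.

3. Below the insert, use a 1:1 mix of endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone. Include 10 µM Y-27632 at seeding.

4. Feed every day, including the weekend, and keep the retinoic acid in. The barrier stays weak without it.

5. Measure (resistance − blank resistance) × area daily. Expect only 100–150 Ω·cm² around day 3, which is no reason to discard anything, and about 350–400 by day 7.

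6. Run transport once your curve levels off, within days 5–10, on inserts reading at least 300 Ω·cm². Include cell-free inserts and a non-transported antibody of matching size.

7. Calculate Papp = (dQ/dt)/(A × C₀) from the receiver accumulation rate, membrane area and donor concentration. Remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank.

8. Check spare inserts with sodium fluorescein. A mature layer should have a Pe of roughly 2 × 10⁻⁵ cm/min.

This guidance rests on one line in one laboratory. If yours is untested, first run a resistance time course, with laminin-211 as a second coating. The cells also have partly epithelial features, so use your mouse study to confirm the ranking.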